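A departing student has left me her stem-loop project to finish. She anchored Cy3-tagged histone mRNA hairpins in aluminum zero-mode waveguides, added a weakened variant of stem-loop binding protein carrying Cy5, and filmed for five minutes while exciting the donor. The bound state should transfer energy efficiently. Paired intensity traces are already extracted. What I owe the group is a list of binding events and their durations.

What should count as an event? I could split A/(A + D), the acceptor's share of the light, halfway between states. However, aluminum quenches Cy5, so binding may only reach 0.5–0.6. Protein clinging to the well also contributes acceptor light, even when only Cy3 is excited. Stray light around 40% of the unbound donor intensity would cross my cutoff and join separate visits together. Since it wanders, subtracting a constant won't rescue me.

The donor tells these cases apart, because clinging protein doesn't lower it. After background and bleed-through correction, I'll drop blinks and bleaching, recognizable by the donor sinking below its bound level to background. I'll define D0 as the median of each hairpin's high donor plateau and plot A × (D − D0)².

Every trace needs its own line, above the noise and initially an eighth to a quarter of the height of convincing events. Each unbroken run above it becomes one entry in my list.

Only example traces support this score, so I'll overlay my calls on the waviest recordings and make sure acceptor-only bumps stay unbound.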